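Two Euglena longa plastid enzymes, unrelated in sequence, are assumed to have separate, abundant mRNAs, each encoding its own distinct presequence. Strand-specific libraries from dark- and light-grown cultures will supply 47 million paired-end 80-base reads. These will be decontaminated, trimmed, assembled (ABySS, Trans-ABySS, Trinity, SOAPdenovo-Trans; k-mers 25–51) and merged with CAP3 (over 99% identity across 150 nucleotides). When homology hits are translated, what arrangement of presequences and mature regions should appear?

I need to ask whether assembly could join these messages or swap their front ends. Euglena mRNAs commonly share a short spliced leader, comparable in length to the smallest k-mers, so both could touch the same node in an assembly graph. But the leader lies at the extreme 5′ end, upstream of each presequence. It offers no bridge from one presequence to the other mature region, and it is far shorter than CAP3's required 150-nucleotide overlap.

Could the presequences themselves provide that bridge? They share general features, such as hydrophobic stretches, but assemblers need matching nucleotides. Distinct presequences and unrelated enzymes are unlikely to supply those, and abundant, strand-specific read pairs should strongly support the true paths over occasional chimeric reads.

I expect two separate sets of contigs, perhaps with redundant or truncated copies, in which each complete open reading frame encodes its own N-terminal presequence followed by its own single mature enzyme. Each presequence should contain a signal peptide and a transit-peptide-like region, often followed by a hydrophobic stop-transfer segment. I would not expect a fusion or a shared presequence.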